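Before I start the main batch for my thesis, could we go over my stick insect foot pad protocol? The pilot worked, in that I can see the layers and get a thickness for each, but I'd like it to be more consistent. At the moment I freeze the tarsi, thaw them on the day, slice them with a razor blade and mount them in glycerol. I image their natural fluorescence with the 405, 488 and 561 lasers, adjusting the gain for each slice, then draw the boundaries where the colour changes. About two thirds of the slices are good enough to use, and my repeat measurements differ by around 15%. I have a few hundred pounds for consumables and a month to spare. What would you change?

The basic method is sound. I'd change the gain adjustment first, because altering channels slice by slice moves the colour boundaries you measure. Choose settings on your brightest samples, just below saturation, then fix the gain, laser power and display ranges. Scan sequentially at 12 or 16 bits with a 1 Airy unit pinhole, at a consistent depth just below the cut face.

Next, replace judging by eye with a rule. Draw a line profile about 10 pixels wide, perpendicular to the surface, and put each boundary where the ratio of two channels is halfway between its values in the neighbouring layers. Take five profiles at defined positions on the same pad, with filenames blinded, and average per animal, since animals are your replicates.

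Then standardise the cut. A slice 30 degrees off perpendicular inflates thickness by about 15%. If you can borrow a cryostat, embed in OCT and cut at 20 to 30 µm. A vibratome with 4 to 5% agarose is an alternative if freezing tears the pad. Otherwise, cut against a guide under a dissecting scope with a fresh blade edge for each tarsus. Two thirds usable is respectable for hand sections, provided you set rejection criteria beforehand.

Soft pads also shrink and squash easily. Freeze them airtight, thaw only once in saline, and keep the glycerol concentration and time before imaging constant. Use a spacer so the coverslip doesn't press on the slice. Compare a few fresh slices in saline with your usual preparation to see whether it changes thickness.

Spend the first week finding where the 15% arises. Measure ten images twice, reimage the same slices, then compare neighbouring slices, which separates tracing, imaging and cutting error. Put your effort into the largest, then trial the revised protocol on about five animals. The money is best spent on blades, spacers and cryostat time. If repeats agree within 5 to 10%, I'd lock the protocol and start.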